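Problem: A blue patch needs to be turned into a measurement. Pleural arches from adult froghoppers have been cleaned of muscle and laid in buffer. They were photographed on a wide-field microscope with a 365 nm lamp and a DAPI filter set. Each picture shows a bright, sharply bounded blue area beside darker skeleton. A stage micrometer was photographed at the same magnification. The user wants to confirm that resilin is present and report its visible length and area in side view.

Solution: Read the bright blue patch as resilin and measure it directly.

Blue fluorescence becomes misleading when thick arches are scanned on a confocal microscope at 405 nm. That line probably excites resilin poorly and also makes chitinous cuticle glow blue, so separating the two requires a stain such as Acridine Orange. These pictures were taken with wide-field ultraviolet at 365 nm, which reveals the resilin by its own fluorescence. The usual reading holds, and no stain is needed.

1. Select pictures in which the arch is in focus and lies in the same side view. Tilting shortens its apparent length, so reposition and photograph any arch that has rolled.
2. Confirm that exposure, gain and buffer were the same throughout. Resilin fluorescence depends on pH, and overexposure can make an edge appear to spread.
3. Calculate the pixel width by dividing a known distance on the micrometer by the number of pixels it spans.
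4. Measure an empty area beside each specimen and subtract that background from the picture.
5. Set a threshold between the bright patch and the darker skeleton, using one rule for every image. Exclude lint, which often glows under ultraviolet.
6. Overlay the outline on the original picture and confirm that it follows the visible boundary.
7. Calculate area as the number of enclosed pixels multiplied by the square of the pixel width. Measure length along the same anatomical axis in every arch.
8. Repeat with slightly higher and lower thresholds to show how much the answer depends on that choice.
9. If both arches came from one insect, average them before summarizing across animals.

Report the values as the projected length and area of visible resilin, and state the lamp wavelength, filters and buffer used.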